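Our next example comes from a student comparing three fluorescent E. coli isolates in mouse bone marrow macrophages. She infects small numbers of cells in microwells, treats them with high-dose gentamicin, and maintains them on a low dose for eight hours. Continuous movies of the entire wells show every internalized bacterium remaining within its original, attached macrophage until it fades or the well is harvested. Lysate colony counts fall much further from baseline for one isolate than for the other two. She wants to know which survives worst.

Ask yourselves where a missing bacterium could have gone. In general, there are two fates to think about. The macrophage may have killed it, or it may have come out alive and met the gentamicin. The lysate cannot tell you which, and so an isolate that comes out often can pass for one that is easily digested. A normal metabolic reading on the monolayer would not settle it either. When that possibility is open, you briefly withdraw the drug and plate the medium alongside the cells.

But look at what she already has. Her movies cover the whole of each well for the whole incubation, and the bacteria stayed inside. The infected cells did not float away, either. Whatever viability was lost was lost within macrophages, and she has no reason to add a collection step.

So she does the familiar calculation. She divides each final count by that isolate's baseline, compares the ratios across independent infections, and puts them in order. The isolate with the steepest fall is the poorest survivor over those eight hours.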